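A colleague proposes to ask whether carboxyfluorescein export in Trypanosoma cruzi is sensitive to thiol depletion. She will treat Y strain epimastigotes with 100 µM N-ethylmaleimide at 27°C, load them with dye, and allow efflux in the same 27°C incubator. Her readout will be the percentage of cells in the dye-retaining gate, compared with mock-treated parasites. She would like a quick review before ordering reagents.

The incubation temperature deserves a look in any carboxyfluorescein assay on these cells. When the treatment is probenecid, indomethacin, azide or iodoacetic acid, few Y strain epimastigotes enter the retaining gate at 27°C. Those experiments belong at 37°C, where the shift is several times larger.

Her treatment, though, is N-ethylmaleimide. After thiol depletion with 100 µM at 27°C, the shift is larger when the assay also runs at 27°C than when it runs at 37°C. Whatever lies behind that difference, her chosen temperature both matches the culture conditions and gives the clearer response. Moving to a warmer bath would cost her signal.

She can follow the routine procedure.

1. Divide one suspension into two portions of equal cell density. Expose one to 100 µM N-ethylmaleimide at 27°C for the lab's usual depletion period, and give the other solvent alone for the same time.
2. Wash both portions, then incubate them with 5 µM carboxyfluorescein diacetate in glucose-containing RPMI for 30 minutes at 27°C.
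3. Measure a sample of each immediately. This shows whether the pretreatment changes how much dye the cells hold at the start of efflux.
4. Transfer the remaining cells into RPMI without dye and leave them at 27°C for another 30 minutes.
5. Add a dead-cell stain and acquire the samples with identical instrument settings, excluding damaged cells from the analysis.
6. Define the retaining gate using the mock-treated parasites. Subtract their percentage in that gate from the percentage for depleted parasites, and repeat with independent cultures.

If she wants a positive control, 200 µM MK-571 present during loading and efflux gives a clear shift at 27°C, so it fits into the same run.

The plan is approved as written. She should order the reagents and keep depletion, loading and efflux at 27°C.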